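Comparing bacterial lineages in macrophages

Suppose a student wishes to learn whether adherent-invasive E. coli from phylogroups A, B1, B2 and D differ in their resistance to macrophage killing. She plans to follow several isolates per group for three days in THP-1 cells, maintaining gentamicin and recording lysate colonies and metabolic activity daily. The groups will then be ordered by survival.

This design cannot distinguish bacteria killed inside cells from bacteria that left alive. Exit from THP-1 cells despite a normal metabolic signal occurs in several phylogroups, even among good survivors. Not all isolates release heavily, so each needs measuring.

At the sharpest fall in counts, wash twice with PBS, plating the second wash to detect carryover. Supply 1 mL of RPMI without antibiotic for 2 h. Centrifuge this medium and plate the recovered bacteria, then plate a 1% Triton lysate from the same well. With S and L as the respective totals, release is S/(S + L). This describes that interval only and includes any detached infected cells.

Division in the medium would raise S. For every isolate, withdraw spare supernatant at 20 min, remove macrophages by gentle centrifugation, and plate before and after 2 h at 37 °C. Turbidity cannot reveal these first divisions. Where numbers increase, try a 20 min collection and establish that it still detects release.

The student should retain her ranking if monolayers remain intact and release is consistently low. Any poor survivor with substantial release should be presented with both measurements and not described as cleared.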